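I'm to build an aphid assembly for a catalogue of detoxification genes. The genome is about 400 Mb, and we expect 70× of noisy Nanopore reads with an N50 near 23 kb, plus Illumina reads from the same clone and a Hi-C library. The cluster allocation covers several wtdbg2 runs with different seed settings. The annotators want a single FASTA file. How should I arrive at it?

The usual fear is that Nanopore indels will make good genes look broken, but matching Illumina reads will let me polish most of those away.

I'm less sure about having several reconstructions of one thing and only one to hand over. Different searches through the same noisy evidence can fail in different places. A score tells me how much each found, but leaves open whether the winner found everything that the others did.

In wtdbg2, ordinary and homopolymer-compressed k-mers can recover different genes and break at different points, probably because they detect different read overlaps. If I simply sent off the run with the best BUSCO total, the catalogue could come up short, with a P450 cluster in pieces that lay whole in a file I had deleted.

So I'll compare contents before discarding anything, since a merge can be more complete and more contiguous than either run. I'll assemble with `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`, run BUSCO identically on both, and list the genes complete only in the weaker one. An alignment will show whether it also bridges breaks. If the two are complementary, I'll use quickmerge with the more complete run as query, `-ml 10000`, and `-l` near the other's N50. The merge goes on to polishing only if it beats both unpolished inputs on completeness and contiguity, with a plausible size and little extra duplication.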